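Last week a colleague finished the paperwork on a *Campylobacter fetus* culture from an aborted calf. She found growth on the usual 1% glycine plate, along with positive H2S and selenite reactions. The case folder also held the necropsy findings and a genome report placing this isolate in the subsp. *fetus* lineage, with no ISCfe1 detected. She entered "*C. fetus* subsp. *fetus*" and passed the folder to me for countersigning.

A quick call from the 1% plate alone could mislabel *venerealis*, particularly biovar intermedius, because that subspecies can tolerate as much as 1.1% glycine. When biochemistry is all we have, we must test several concentrations and see growth above 1.1% before accepting *fetus*.

Here, though, the isolate's own genome has already established its subspecies. Phylogeny is stronger evidence than glycine tolerance, and both the absence of ISCfe1 and her bench results agree with it. Further plates would not change the identification, so I countersigned her report as written.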